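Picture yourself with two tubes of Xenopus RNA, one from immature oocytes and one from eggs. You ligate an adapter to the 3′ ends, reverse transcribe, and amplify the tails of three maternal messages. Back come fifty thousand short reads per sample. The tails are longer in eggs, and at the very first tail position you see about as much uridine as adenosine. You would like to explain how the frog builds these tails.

Every read in a library shares the biases of the procedure that made it. Your fifty thousand reads can therefore agree beautifully and still mislead you. Amplicons like these can put uridine at the start of half the tails when another method finds it in a few percent. We don't know why. Short tails may be recovered preferentially, homopolymers may be misread, or bits of UTR may escape trimming.

So what do you do? First, look at your reverse transcription primer. If it ends in several thymidines, it favors A-ended molecules, and you can't fairly count tails that end in U.

Second, merge the read pairs, check the junction against the genome, and take everything between UTR and adapter. At each position, divide the uridines by the tails that get that far.

Third, and this matters most, measure the same messages at the same stages without adapter-anchored, gene-specific PCR. No reanalysis can substitute for that. Ribodepleted RNA-seq will do, and a few dozen reads across the junction can tell half from a few percent. Direct RNA sequencing avoids amplification too, though its scattered uridines may be miscalls. Sanger clones? They check your sequencing and processing, but they went through the same ligation and PCR.

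Fourth, write down the counts for each message and method, and ask three separate questions. Are there non-A bases? How many? Where?

Fifth, interpret only what agrees. If the early uridine holds up, look for U followed by A within single reads before proposing an order of addition. If it fails, or you haven't tested it, call it an amplicon observation that may be technical, and offer no mechanism.

Treat length separately. Sequencing tends to underestimate it, so check your lengthening on a gel.

The evidence behind this warning covers few transcripts and gives no correction factor. Your uridines could be real, and the second preparation is how you find out.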